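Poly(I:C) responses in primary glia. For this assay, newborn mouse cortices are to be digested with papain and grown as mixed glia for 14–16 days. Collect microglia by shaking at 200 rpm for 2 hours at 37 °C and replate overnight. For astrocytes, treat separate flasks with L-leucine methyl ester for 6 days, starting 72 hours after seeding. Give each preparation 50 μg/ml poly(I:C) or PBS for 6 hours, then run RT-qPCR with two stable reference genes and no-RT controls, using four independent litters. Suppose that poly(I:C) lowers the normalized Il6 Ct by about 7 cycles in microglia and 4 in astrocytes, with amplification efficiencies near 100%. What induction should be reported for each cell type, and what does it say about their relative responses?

Picturing myself as a microglial cell, I sit loosely on the astrocyte layer, get shaken off, and have a night to settle. Could many astrocytes come with me? They form a firmly attached sheet, so two hours should release few, and those would mostly dilute my stronger response. Handling may raise my baseline Il6, but the PBS cells share that history, and I clearly remain responsive at six hours.

As an astrocyte, I largely tolerate the leucine ester that ruptures microglial lysosomes. Could surviving microglia supply my signal? Assuming equal baseline expression and RNA content, they would need to make up roughly 12% of the culture, or less if their baseline is higher. That is more than I expect after depletion, and astrocytes have their own TLR3 response, although a few survivors could amplify it. Iba1 staining would check purity.

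I would report about 128-fold Il6 induction in microglia and 16-fold in astrocyte-enriched cultures, each against its own PBS control, with intervals calculated from the litters' ΔΔCt values. Both respond, and microglial fold induction is about eight times greater at this dose and time. Because baselines may differ, that does not mean eight times more transcript or secreted IL-6.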